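A yeast biochemist would naturally assume that membranes frozen in glycerol keep their activity. Yet I read that the proton pump Pma1 fades in crude preparations stored this way. After starvation as well, it can become undetectable, while other enzymes supply a misleading signal.

Something similar happens in protein blotting. Warming samples to only 37 °C can make a very hydrophobic protein vanish, probably by clumping, while control proteins look fine. Both times, an ordinary temperature step leaves the tougher components behind.

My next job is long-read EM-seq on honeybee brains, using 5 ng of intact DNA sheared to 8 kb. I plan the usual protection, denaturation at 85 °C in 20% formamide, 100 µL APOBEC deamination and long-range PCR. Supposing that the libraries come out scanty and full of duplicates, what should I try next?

I too would be trusting a temperature chosen by habit, which could cull whatever is most delicate. Long strands correspond to the pump and the missing protein, because one break stops them amplifying. More cycles would only recopy the survivors, and I might wrongly decide that 5 ng is too little.

I can't omit denaturation, but I can soften it. For human DNA, about 67% formamide at 80 °C raises yield and apparently complexity, probably by preserving long molecules. For bees I'll test both conditions on a split sample, matching PCR cycles and sequencing depth. The revised half gets 13.4 µL formamide added to 6.6 µL eluate, 10 minutes at 80 °C, and immediate chilling. APOBEC tolerates the carryover, so I'll deaminate without a cleanup.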